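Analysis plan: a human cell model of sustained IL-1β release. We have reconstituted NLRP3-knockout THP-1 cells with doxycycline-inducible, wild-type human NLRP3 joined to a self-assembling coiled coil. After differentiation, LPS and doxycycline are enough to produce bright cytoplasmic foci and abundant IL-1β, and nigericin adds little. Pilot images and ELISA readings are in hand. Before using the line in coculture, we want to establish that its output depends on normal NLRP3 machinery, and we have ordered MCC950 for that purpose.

Above all, we will test mechanistically different inhibitors beside MCC950, so that the verdict never rests on that drug alone. MCC950 holds the NACHT domain closed, and a scaffold that clusters and activates NLRP3 probably loosens this state. A wild-type fusion can therefore resist the drug, even when dosed before expression, while still using its NACHT domain.

1. We will confirm puncta and trigger-free release by imaging and ELISA after priming and induction, with and without nigericin.
2. We will titrate MCC950 (0.1–10 µM), the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the deubiquitinase inhibitor G5 (0.3–1.25 µM). Compounds will go in 30 minutes before LPS and doxycycline, with supernatants collected about 11 hours later.
3. We will calculate 100 × treated/vehicle within each construct.
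4. We will verify MCC950 on nigericin-stimulated wild-type NLRP3 and on R260W, the human counterpart of mouse R258W, which follows the trigger-free schedule.
5. We will interpret only doses that spare a trimerized pyrin domain. It recruits ASC without a NACHT domain, so its inhibition indicates effects on priming, viability or downstream steps.
6. We will disable ATP binding in the fusion with a Walker A mutation.

We will accept the line as NACHT-dependent if the other inhibitors suppress it and the mutation abolishes release, even if MCC950 leaves it near 100% of vehicle. If it resists every compound and needs no ATP binding, we will suspect that the coiled coil merely gathers pyrin domains.

The expectation of resistance rests on limited work in engineered mouse macrophages, and the loosening is inferred from pharmacology. Human NLRP3 may behave differently, so these titrations and controls must establish both the response and the usable doses in our cells.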